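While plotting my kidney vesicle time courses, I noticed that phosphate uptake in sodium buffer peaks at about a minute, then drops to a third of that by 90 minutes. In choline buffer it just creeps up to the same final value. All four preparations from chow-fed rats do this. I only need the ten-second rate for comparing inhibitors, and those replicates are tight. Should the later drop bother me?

No, that is the classic overshoot, and it is a sign of good vesicles. The inward sodium gradient initially drives phosphate above its equilibrium concentration. As the gradient dissipates, the excess phosphate leaves again. In choline there is no sodium gradient, so phosphate simply creeps up to equilibrium.

The shared final value is the reassuring part, because it shows that the vesicles have the same accessible volume in both buffers. If they were breaking down selectively in sodium, that curve would end up below the choline one. A threefold overshoot in all four preparations is entirely reasonable for chow-fed rats.

Carry on with the ten-second measurements, subtracting uptake in choline to get the sodium-dependent component and expressing each inhibitor against the vehicle control from the same preparation. If your time courses do not already show that ten seconds is close to linear, check 5, 10 and 15 seconds once, and shorten the incubation if it bends appreciably.

It is useful to keep a 90-minute point at the highest concentration of each inhibitor. A lower initial rate with an unchanged equilibrium value argues against vesicle damage, although a strong inhibitor may need longer to equilibrate. Match sodium across conditions if an inhibitor comes as a sodium salt, as phosphonoformate usually does.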